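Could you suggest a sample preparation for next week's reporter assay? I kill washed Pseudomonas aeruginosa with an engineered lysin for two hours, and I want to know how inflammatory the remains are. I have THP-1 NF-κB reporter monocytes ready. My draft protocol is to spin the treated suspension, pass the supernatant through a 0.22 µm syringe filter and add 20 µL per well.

That filter could turn a clear response into baseline, possibly by catching inflammatory debris that the lysin has clumped together. Make unfiltered supernatant your main sample, and save some unspun lysate too.

Establish sterility by plating 100 µL of each fraction with residual lysin neutralized. Require no colonies after at least a night at 37°C, and strengthen the treatment if any grow.

Filter one matched aliquot solely for comparison. Evidence for this loss is narrow, so the pair will show whether your enzyme is affected. If the filtrate reads lower, trust the unfiltered result.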